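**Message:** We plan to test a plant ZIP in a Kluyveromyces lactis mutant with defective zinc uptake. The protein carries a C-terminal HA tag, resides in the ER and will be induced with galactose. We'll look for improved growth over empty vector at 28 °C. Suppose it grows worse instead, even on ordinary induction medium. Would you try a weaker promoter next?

**Reply:** Before recloning, consider that you are asking an internal carrier to correct a supply problem. Such a carrier redistributes what the cell already owns, and can oversupply the destination even when little is coming in from outside. Doing its job may therefore look just like toxicity.

Your ZIP would shift zinc from the ER into the cytosol. In uptake-deficient Saccharomyces, one insect ER/Golgi ZIP slows growth, and cytosolic surplus seems to be responsible rather than the accompanying secretory shortage. I can only suspect the same in Kluyveromyces, but turning expression down might erase your best sign of activity.

Keep the construct and try to rescue it with TPEN. This chelator reaches the cell interior, whereas EDTA mostly restricts zinc outside. Spot both strains on galactose with and without 20 µM TPEN, going lower if the vector control falters, as the dose is borrowed from another species. Adding zinc is a weaker test, because further sickness could have an unrelated cause. You need the ZIP strain itself to improve on TPEN. If it does, describe that as consistent with zinc transport into the cytosol, and otherwise record transport as unresolved.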